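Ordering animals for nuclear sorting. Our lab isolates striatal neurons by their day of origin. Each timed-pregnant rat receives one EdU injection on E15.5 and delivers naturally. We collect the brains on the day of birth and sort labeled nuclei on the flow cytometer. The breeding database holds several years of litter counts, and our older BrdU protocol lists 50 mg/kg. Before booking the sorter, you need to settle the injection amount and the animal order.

1. Inject 25 mg/kg instead of copying the BrdU dose. EdU damages cells over later divisions, and even one injection above roughly this level can reduce live births. The database would then promise more pups than you get.

2. Test staining on the cytometer early. Doses of 10 to 25 mg/kg label neurons clearly in sections, but you must confirm separation in nuclei. Improve the click reaction before considering more EdU, because staining changes cost no pups.

3. Multiply the database mean by the fraction of pups retained to obtain m. Start with a fraction near one, since these doses have little effect on litters.

4. Order the smallest number of pregnant dams n for which n × m − 1.645 × s × √n reaches your pup target, where s is the standard deviation of litter size. This gives roughly 95% assurance.

5. Split the order and compare the first births with the database, because the threshold is uncertain. If litters are small and nuclei are bright, move toward 10 mg/kg before buying extra animals.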